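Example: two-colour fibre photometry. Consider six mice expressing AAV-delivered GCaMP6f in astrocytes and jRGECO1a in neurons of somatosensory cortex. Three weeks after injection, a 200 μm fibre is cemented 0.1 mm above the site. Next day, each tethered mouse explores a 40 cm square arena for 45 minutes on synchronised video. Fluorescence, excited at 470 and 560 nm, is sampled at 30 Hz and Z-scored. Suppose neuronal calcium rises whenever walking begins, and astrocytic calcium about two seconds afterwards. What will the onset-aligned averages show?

The red jRGECO1a average will rise at walking onset, and the green GCaMP6f average will follow about two seconds later with a slower, broader wave. Both indicators respond within a fraction of a second, and two seconds spans 60 samples, so the lag is easily resolved. Z-scoring rescales each trace without shifting it in time, and 45 minutes of exploration should supply dozens of onsets per mouse.

Movement deserves a moment's thought, because an artefact locked to walking would survive averaging. However, the fibre is cemented to the skull and collects light from a volume hundreds of micrometres across, so tissue shifts of a few micrometres barely change what it sees. Any effect of bending the tether would also strike both colours at the same instant, since they share one light path. That could add a small common blip at onset, but would neither create nor erase a two-second separation. The averages will show neurons responding first and astrocytes afterwards.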